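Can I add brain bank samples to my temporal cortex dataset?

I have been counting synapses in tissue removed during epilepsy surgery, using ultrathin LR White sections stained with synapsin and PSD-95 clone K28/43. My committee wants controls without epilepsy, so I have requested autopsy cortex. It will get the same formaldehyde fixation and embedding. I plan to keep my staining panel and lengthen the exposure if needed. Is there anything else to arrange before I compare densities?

Best answer: Test other PSD-95 clones on the autopsy tissue itself, beginning with K28/77 and adding K28/74 and K28/37. Your present clone can lose nearly all specific labeling in autopsy cortex despite matched processing. A longer exposure would just brighten background, and your controls would seem to have hardly any synapses. Those three siblings still label synapses there, so the protein remains. A postmortem change in one epitope is plausible, though untested.

Cut serial 70 nm sections from several donors and run a dilution series of each clone alongside synapsin and an independent PSD-95 antibody. Mask autofluorescent lipofuscin. You want puncta that generally continue through two or more sections, sit next to presynaptic label, and stay out of nuclei and inhibitory synapses.

With synapses defined by the reference marker, calculate two numbers. Sensitivity is synapses detected divided by volume, and specificity is synapses detected divided by all of that clone's puncta. Pick a clone that does well on both and use it on your surgical samples as well. All three work in surgical cortex.

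Should none satisfy you, ask for archived siblings before weakening fixation or removing resin, which put other targets and ultrastructure at risk, respectively. A good blot is little help in choosing. If you end up with dozens, transfect about half of a COS-1 culture with PSD-95 plus a marker, wait three days, then pellet, fix and embed as for brain. Stain 400 nm sections in 96-well plates and grade selective labeling of marked cells from 0 to 4. Anything reaching 2 goes on to donor sections, since cells cannot reveal postmortem effects.

Finally, confirm any lower density with a second clone. Tell your committee that the support for these autopsy choices is thin and qualitative. Even a working clone may not recover surgical densities, and there is no established factor to correct for that.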